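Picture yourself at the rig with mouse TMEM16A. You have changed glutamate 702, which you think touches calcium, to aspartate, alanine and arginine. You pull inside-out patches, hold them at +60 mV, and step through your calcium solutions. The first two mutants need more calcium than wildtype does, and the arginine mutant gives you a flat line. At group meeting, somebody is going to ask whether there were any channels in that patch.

So which ion would you use to answer them? On wildtype, calcium works at about one micromolar, strontium at about eight, and cadmium at about a thousand. You would naturally pick one of the first two. But that ranking belongs to an intact site, and you have broken the site. Calcium and strontium are both hard ions that favor oxygen, and they can fail together, even at ten millimolar.

You want the ion that cares least about your mutation, and here that is cadmium. It generally keeps working at around millimolar levels, even though you have introduced no cysteine. Perhaps it needs fewer ligands, or perhaps it binds elsewhere. We don't know.

Finish your calcium steps, then perfuse ten millimolar cadmium chloride with no chelator. Don't be timid, because a hundred micromolar barely moves even wildtype. Wash it off, and try untransfected patches too. If only the transfected patch responds, and reversibly, you had working channels with defective calcium activation. If it stays silent, you cannot tell, because it may have run down.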